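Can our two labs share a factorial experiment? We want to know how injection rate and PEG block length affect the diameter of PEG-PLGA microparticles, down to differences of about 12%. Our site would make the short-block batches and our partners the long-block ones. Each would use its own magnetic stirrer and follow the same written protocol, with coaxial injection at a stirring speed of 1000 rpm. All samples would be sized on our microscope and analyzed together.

With that split, block length can't be separated from the stirrer. Mean diameter can differ by about a third between stirrers set to equal rpm, and each site could still have excellent replicates. The basis for that number is narrow, a single pair of models with one formulation and speed, so measure your own pair first.

1. Assign one physical stirrer at each site for the whole project, and agree on the bar, vessel and needle.
2. Choose a reference formulation. Make three independent batches on your stirrer and measure at least 200 particles. The batch means should agree well within 12%. Don't judge by the spread of individual particles, which is wide even in a repeatable process.
3. Repeat this on the partner stirrer at the same setting, ideally sending over the actual bar, vessel and needle.
4. At both sites, record how fast the bar really turns and how warm the bath gets. Slower stirring makes bigger particles, and a unit running about a quarter slow could account for a shift of this size, although motor or design differences might equally be responsible.
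5. Compare the means. If the gap and the batch scatter are both well under 12%, treat the stirrers as interchangeable for those conditions.
6. If the gap is larger than the scatter and both sites must contribute, first try running every combination at both. Model the experimental factors, the stirrer and their interactions. This doubles the combinations.

Is that certain to solve it? No. Agreement on a reference applies to the conditions you checked, and running everything twice is a sensible first attempt with no guarantee of a single shared answer. Block length might have a different effect on each stirrer, which you would then have to report.

If you can afford the doubled design should you need it, start the reference batches. If you can't, ship both polymers to one site and use one stirrer.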